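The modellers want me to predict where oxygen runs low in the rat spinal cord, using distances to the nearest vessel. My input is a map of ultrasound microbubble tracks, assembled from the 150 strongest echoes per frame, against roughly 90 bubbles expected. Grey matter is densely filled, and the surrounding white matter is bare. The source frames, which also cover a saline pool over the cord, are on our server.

Any vessels missing from this map will become invented hypoxia. A ceiling of 150 can delete a dim layer even with only 90 bubbles present, since noise and clutter probably claim places too. So I will first rerun with just the ceiling removed. If white matter shows continuous vessels beyond the saline background, the original map is unusable.

The rerun cannot feed the model either, because false detections would become invented oxygen sources. I will suppress tissue echoes and noise, localize without a ceiling, and calculate distances once the saline is practically trackless.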